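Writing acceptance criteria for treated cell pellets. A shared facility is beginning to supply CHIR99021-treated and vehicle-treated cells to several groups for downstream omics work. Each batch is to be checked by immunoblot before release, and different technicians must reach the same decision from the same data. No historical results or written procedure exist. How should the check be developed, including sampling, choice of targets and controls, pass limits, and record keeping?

I would base release on β-catenin accumulation relative to the matched vehicle, with limits set from a pilot study. First fix the cell line, passage range, confluence, dose, exposure time and DMSO concentration, using a dose and time course around 3 µM for 24 hours if users have no preference.

Take three small pellets per arm from the beginning, middle and end of dispensing, and freeze them alongside the product. Lyse with protease and phosphatase inhibitors, and load a fixed amount within the linear range, usually 10 to 20 µg. Every gel should carry single-use aliquots of large treated and vehicle reference lysates.

Use non-phosphorylated β-catenin as the primary target and loss of glycogen synthase phospho-Ser641, relative to its total, as confirmation. If junctional β-catenin masks the response, use cytosolic extracts or AXIN2 qPCR. Normalise to a total-protein stain, never to GSK3β, which CHIR99021 can lower. State in the procedure that a fall in total GSK3β is acceptable but not required, so that nobody rejects a good batch over it. Avoid phospho-Ser9, which does not report inhibition by this ATP-competitive drug.

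For the pilot, run six to ten independent batches across technicians and days, including deliberately underdosed samples. Calculate log fold changes and set provisional limits at the mean plus or minus three standard deviations, checking that underdosed samples fail. Reasonable starting criteria are at least a twofold β-catenin rise, a 50% fall in phospho-Ser641 and a replicate CV below 20%, adjusted to your data. Give the vehicle its own range against the reference to catch contamination with drug.

Judge gel validity first: references in range, no saturation and loading within 20% of the mean. Repeat invalid gels, but hold and investigate any batch that fails on a valid one. Fix the band boxes and background method, use a locked spreadsheet, and confirm that technicians agree on blinded images.

Record reagent lots, culture details, mycoplasma status, harvest times, raw images, calculations and a second person's sign-off. Review the limits after 20 batches, and overlap old and new antibody or reference lots.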